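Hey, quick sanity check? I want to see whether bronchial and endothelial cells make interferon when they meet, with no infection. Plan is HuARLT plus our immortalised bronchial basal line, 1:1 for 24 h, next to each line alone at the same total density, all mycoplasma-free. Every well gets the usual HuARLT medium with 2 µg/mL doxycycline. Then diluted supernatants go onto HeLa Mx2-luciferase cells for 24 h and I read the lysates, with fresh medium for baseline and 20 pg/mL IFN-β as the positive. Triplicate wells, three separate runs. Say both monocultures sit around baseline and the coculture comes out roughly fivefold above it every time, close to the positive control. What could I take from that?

Mx2 reporters are normally calibrated with purified interferon in ordinary medium, so they rely on the rest of the sample neither inducing the promoter nor greatly changing the HeLa cells. Your samples add doxycycline, growth supplements and secreted factors.

Doxycycline could conceivably contribute, directly or by driving HuARLT's immortalising genes. But both monocultures get the same dose and sit at baseline, so it cannot explain a fivefold rise on its own. Whether the response needs proliferating endothelial cells is a separate question.

Conditioned medium could also alter HeLa growth or supply other cytokines. However, growth cannot plausibly give fivefold more signal in 24 hours, and Mx2 is quite selective for type I and III interferons, so the assay's assumptions should hold.

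You could reasonably conclude that, under these conditions, coculturing the two lines releases interferon-like activity without infection, most likely type I. In the diluted sample it is roughly equivalent to 20 pg/mL IFN-β, provided that control is below saturation. You wouldn't yet know which cell makes it, whether contact is needed, or whether primary cells do the same. IFNAR blockade or IFN-β neutralisation on the reporter would be the natural next step to identify it.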